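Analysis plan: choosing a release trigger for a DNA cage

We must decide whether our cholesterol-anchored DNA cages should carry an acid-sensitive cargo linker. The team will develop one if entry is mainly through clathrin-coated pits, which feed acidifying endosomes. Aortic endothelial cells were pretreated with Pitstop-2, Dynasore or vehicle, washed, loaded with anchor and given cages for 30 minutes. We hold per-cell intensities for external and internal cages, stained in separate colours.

The usual analysis takes the percentage drop in internal signal as the share of entry belonging to the inhibited route. This assumes equal attachment, yet pretreatment can reduce binding even through cholesterol anchors. We therefore expect both colours to dim, and could choose a linker for the wrong reason.

1. Subtract background. Calculate S = treated surface / vehicle surface and I = treated internal / vehicle internal. Never compare raw intensities between dyes.
2. If I is well below S, record probable entry impairment. If they are similar, record that lost attachment could explain the result.
3. Because uptake is not proportional to binding, use I/S only for orientation. Titrate cages on vehicle-treated cells, plot internal against surface signal, and require inhibited cells to fall below that curve.
4. Confirm cell health, then check the assignment with click anchors, unanchored cages and binding at 4 °C.

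Clathrin will count in the linker decision only if these checks agree. They are reasoned but unvalidated controls, and evidence for binding loss is narrow, so our own surface measurements will set its size.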